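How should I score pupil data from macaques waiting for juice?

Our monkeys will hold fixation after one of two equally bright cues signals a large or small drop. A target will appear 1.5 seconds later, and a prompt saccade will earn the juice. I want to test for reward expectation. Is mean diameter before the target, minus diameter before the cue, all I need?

Add a slope. In adult humans doing rewarded Stroop tasks with a fixed two-second wait, your measure misses an effect that appears as faster dilation around the target. Size just after onset catches it too, given a pre-target baseline, so timing could explain the gain.

That may not carry over to macaques, and pre-target size reportedly works in saccade tasks. Average traces by animal and reward, fit lines from −700 to +300 ms around target onset, and refit ending at 0 ms, especially as saccades distort pupil readings. Report size and slope together.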